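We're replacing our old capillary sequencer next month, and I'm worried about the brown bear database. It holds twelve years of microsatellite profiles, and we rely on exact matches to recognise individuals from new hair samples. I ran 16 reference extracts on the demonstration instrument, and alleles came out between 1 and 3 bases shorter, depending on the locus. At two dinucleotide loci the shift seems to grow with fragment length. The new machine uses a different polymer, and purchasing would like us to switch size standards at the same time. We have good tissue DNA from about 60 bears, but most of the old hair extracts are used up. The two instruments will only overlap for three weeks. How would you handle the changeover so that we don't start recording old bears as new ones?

I'd run all 60 tissue samples on both machines and build an allele-by-allele conversion for each locus, keeping your existing allele names. Shifts of 1 to 3 bases are normal, but a single offset won't work where they grow with length. Switch size standards now too, so that you calibrate only once, using the installed machine with its final settings rather than the demonstration results.

- Before the overlap, check which database alleles the 60 bears carry, and fill gaps with surviving extracts or stored PCR products, especially at the size extremes. Keep primers, dyes and polymerase unchanged, and export the old raw files and bins.
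- In week one, run the same PCR products on both instruments, repeating about 15 bears on different days. Build new bins from unrounded sizes. At the two awkward loci, fit new size against old to place unsampled alleles, aiming for residuals under 0.5 bases.
- In week two, have someone score fresh amplifications blind, including 20 to 30 recent hair samples run on both machines. Every known bear should retrieve its own record.
- Keep week three for repeats and rare alleles.

Afterwards, stop relying on exact matches alone. Review and re-amplify any apparently new bear that differs from a known one at only one or two loci, which also catches allelic dropout. If a locus won't convert reliably, leave it out of comparisons with old records, provided the remainder keep the probability of identity among siblings below about 0.01.

Leave the historical calls untouched and record the instrument for every profile. Finally, pool reference products into an allelic ladder and run it with two known bears on every plate, so that you can spot drift once the old machine is gone.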